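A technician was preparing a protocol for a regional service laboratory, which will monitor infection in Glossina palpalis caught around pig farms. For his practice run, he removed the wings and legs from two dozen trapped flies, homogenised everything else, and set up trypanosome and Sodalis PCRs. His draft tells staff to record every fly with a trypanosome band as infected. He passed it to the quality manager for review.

The manager changed the sample to head plus proboscis, with the abdomen excluded. An uninfected fly that bit an infected pig can reportedly give an abdominal band eight days later, whereas its head clears within a day. One head extract covers Sodalis, T. congolense, T. vivax and T. brucei, the last much more frequently than dissection would lead staff to expect. She noted that these intervals are tentative and suggested checking some heads against their abdomens. Reports should say "head positive", because the test misses midgut-only infections and does not demonstrate transmission.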